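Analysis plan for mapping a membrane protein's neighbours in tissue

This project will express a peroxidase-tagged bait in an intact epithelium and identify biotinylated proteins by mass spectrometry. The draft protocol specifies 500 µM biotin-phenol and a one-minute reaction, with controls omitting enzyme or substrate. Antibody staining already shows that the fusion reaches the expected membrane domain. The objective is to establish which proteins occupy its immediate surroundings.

Before collecting any proteomic samples, we will reduce substrate or reaction time until the biotin image matches the bait image. The draft conditions can place the brightest signal on extracellular matrix several micrometres away, far beyond the nominal 20–300 nm radius. Omission controls will miss this, as they abolish near and distant labelling alike.

Titration. Samples will receive 500, 50, 40, 20 or 10 µM substrate for 30 minutes, followed by 1 mM peroxide for one minute. The range is wide because diluting tenfold may leave the problem in place. A 15-second reaction will serve as the alternative route.

Imaging. Bait and biotin will be co-stained, and the distance between their maxima measured over the full tissue depth. At least one bait will lie far from matrix, since a basal bait cannot distinguish local labelling from matrix capture. Dim signal at the bait will prompt inspection of distant structures before any permeabilisation or increase in substrate.

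Selection. Each cell will be assigned the ratio R = (bait-domain intensity − background) / (matrix intensity − background). The adopted condition must combine high R, coincident maxima and reproducible detection. Total brightness will not decide the choice.

Matrix check. Labelled tissue will be fixed and digested with 0.05% collagenase for 30 minutes. Loss of the distant signal will identify matrix as its location. We will then increase laser power to search for weak labelling at the bait.

Changes of sample. Every new compartment or preparation will receive a separate titration, because the suitable dose can shift severalfold. Mass spectrometry will begin only after the final protocol passes imaging.

Limitations. The starting values derive from sparse HRP imaging in a single tissue. The explanation that radicals saturate local targets and spread onward is an inference, as is its application to APEX2. Better images have not yet been shown to yield more specific protein lists, so we will check the location of key hits independently.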